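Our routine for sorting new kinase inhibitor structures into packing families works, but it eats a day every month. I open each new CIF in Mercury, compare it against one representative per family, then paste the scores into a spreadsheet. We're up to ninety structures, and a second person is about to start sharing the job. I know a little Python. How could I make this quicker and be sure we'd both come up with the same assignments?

I'd script it with the CSD Python API, whose PackingSimilarity class in ccdc.crystal does the same kind of comparison as Mercury. Check that your licence includes it. The script only needs to read a folder of new CIFs, compare each with every representative, and write a CSV of matched molecules, RMSD, proposed family and runner-up. Allow a day or two to set it up, starting from the documentation's examples.

Fix the settings in the script. Start with 20 molecules and tolerances of 20% and 20°, allowing molecular differences and ignoring hydrogen positions. Use 30 if your inhibitors are very elongated or flat, since the default 15 can all match within a double layer that stacks differently. View a few overlays to check that the cluster reaches beyond one double layer. Agree how to treat solvent, counterions and disorder, for example by comparing only the inhibitor's major component. Ignoring the smallest components helps with solvates, but record their presence separately.

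Then write down the assignment rule. A reasonable start is to accept a full match (20/20 or 30/30) against exactly one family with RMSD below about 0.8 Å, and treat fewer than half the molecules matching against every family as a possible new one. Everything else goes for inspection in Mercury, along with failed comparisons and structures with several independent molecules. Have the script save overlays to make that quick.

Before relying on it, run all ninety existing structures and tune those cutoffs against your manual assignments, inspecting any old 15/15 match that now fails before loosening anything. An overnight comparison of all 4,005 pairs is also worthwhile, since it shows whether each representative is typical of its family. Then you and your colleague should independently classify ten awkward cases and turn any disagreements into written rules.

Keep the script, representatives and master list in one shared Git repository, logging the software version and reasons for overrides. Agree new families together, and compare each month's unassigned structures with one another so that you don't create the same family twice.

If you lack API access, Mercury's Crystal Packing Similarity tool accepts multiple reference and comparison structures, so one batch run and export will still remove most of the clicking.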